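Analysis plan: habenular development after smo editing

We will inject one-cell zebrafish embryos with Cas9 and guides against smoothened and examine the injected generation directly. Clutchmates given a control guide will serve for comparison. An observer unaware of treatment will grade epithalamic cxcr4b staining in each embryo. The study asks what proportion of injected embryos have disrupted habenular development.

The primary outcome will be cxcr4b in the lateral habenular domains at 36 hours post-fertilisation (hpf). Pineal signal will not contribute to the grade.

We will not use 28 hpf embryos for this outcome. Controls of that age have no more than a few recognisably habenular cells, all on the left, and the conspicuous bilateral patches, likely pineal neurons, persist in smo b641 mutants. Counting these as habenulae would classify affected embryos as normal. Later loss of habenular signal is established in smo hi229. Connecting the two alleles, and extending them to injected embryos, is an inference, but it gives sufficient reason to avoid early grading.

Each side will be graded normal, reduced or absent, since mosaic editing may give partial loss. Controls will be matched for stage and must show habenular signal. Injected embryos must show eye staining to be included, though it may be weak.

We will report the proportion with reduced or absent signal in each group and confirm the finding with habenular brn3a in clutchmates at 48 hpf, using tectal staining as the technical control.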